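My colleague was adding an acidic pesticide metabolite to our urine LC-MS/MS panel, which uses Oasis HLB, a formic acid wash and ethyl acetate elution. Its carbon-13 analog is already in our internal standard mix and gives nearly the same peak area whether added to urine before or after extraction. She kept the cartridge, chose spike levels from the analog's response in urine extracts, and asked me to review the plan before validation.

The carbon-13 analog already comes through this exact extraction essentially without loss. With an acidic wash and ethyl acetate elution, HLB can lose most of certain acidic or phenolic compounds while the rest of a panel recovers well, so an untested analyte calls for a sorbent comparison before spike levels are set. Here, however, the analog extracts just as the native compound does, and its matching areas settle the question of recovery. Her plan is sound. She should keep the cartridge and validate at the levels she chose.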